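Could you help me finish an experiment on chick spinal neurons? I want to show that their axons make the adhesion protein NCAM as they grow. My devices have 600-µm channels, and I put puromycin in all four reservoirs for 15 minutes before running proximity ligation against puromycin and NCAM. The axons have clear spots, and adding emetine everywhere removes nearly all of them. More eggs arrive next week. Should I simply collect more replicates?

Change the labelling first. Puromycin given just to cell bodies can produce axonal spots that far away within your pulse, and global emetine suppresses both sources.

Next week, label only the axonal side and check that the somata stay dark. In parallel devices, label only the somatic side and measure what appears in axons. Always keep the labelled side's volume lower, match pulse lengths, and fix straight away. For background, give axons emetine before axonal puromycin.

Compare spots per axonal area. Axon-only signal above background, with dark somata, supports local NCAM synthesis, particularly if it also beats the soma-only condition.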